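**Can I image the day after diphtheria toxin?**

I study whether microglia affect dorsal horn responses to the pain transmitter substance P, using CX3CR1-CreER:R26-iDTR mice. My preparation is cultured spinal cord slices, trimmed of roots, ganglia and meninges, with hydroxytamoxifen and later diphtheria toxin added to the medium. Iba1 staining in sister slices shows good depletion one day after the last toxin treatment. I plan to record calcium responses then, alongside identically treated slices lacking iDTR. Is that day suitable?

**Best answer:** A quick reply of "always wait until day 3" would move you off a verified time point to allow recovery of cells that your cultures do not contain.

That advice belongs to pain testing in living mice of this line. There, toxin removes dorsal root ganglion macrophages along with microglia, even three weeks after tamoxifen. Both can promote pain, so an immediate test probably mixes their effects. People wait until the third day for ganglion numbers to recover, then check cord, ganglia and paw skin by staining.

You removed the ganglia before any treatment, and you apply the stimulus directly to the slice. Loss of ganglion macrophages therefore cannot explain a difference between your groups.

Go ahead on day 1. Keep your toxin-treated controls, check slice health, and confirm depletion with Iba1 in the slices you actually image. Compare responses with the donor animal as the unit of replication, since slices from one mouse are not independent. Describe the outcome as an effect on dorsal horn responses in culture.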